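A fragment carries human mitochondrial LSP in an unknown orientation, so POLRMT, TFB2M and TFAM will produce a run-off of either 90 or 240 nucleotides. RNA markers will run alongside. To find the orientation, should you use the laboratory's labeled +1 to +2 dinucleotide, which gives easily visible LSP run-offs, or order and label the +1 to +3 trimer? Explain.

Model answer: Sizing RNA against DNA can mislead, but these markers are RNA.

A very short primer may be extended incorrectly despite matching its template, which diverts signal from the expected band. At LSP, the dinucleotide slips on the opening repeat and forms a dead-end product. Yield measurements therefore call for the 5′-phosphorylated +1 to +3 trimer, which works well despite being a homopolymer.

Those side reactions may well occur here, but they mislead only if the answer rests on band intensity or exact length. The band will be visible, and a few slipped bases cannot make 90 nucleotides resemble 240. Use the dinucleotide already in stock, and read the orientation from the band's position.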